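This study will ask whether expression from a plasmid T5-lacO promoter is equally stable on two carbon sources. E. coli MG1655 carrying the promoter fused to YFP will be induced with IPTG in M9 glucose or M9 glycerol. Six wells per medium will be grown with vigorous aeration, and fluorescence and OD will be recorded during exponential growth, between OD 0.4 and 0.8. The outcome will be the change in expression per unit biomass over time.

Fluorescence/OD will be interpreted directly. A misleading decline occurs with this host, promoter and medium when the reporter is EcFbFP or PpFbFP. Our reporter is YFP, which gives a reliable ratio in aerated, exponentially growing cultures, so no replacement or second reporter is needed.

At each reading, we will subtract the fluorescence/OD of nonexpressing cells grown in the matching medium. We will then fit a slope against time for every well and compare the two carbon sources, treating wells as replicates. Level traces will be reported as stable expression.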